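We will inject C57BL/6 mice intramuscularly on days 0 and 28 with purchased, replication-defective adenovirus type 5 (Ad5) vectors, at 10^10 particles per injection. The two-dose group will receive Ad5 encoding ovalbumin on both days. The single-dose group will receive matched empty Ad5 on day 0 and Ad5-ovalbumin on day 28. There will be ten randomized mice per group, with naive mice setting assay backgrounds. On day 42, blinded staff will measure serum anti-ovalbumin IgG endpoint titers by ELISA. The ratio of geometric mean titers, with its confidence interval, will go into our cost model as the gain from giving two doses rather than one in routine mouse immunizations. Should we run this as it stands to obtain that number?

Let's see what each group has experienced by day 42. Both get Ad5-ovalbumin on day 28, so the time since the last dose matches. Randomization and blinding cover allocation and reading bias, and ten mice per group should give a usable interval, provided the dilutions reach the endpoints.

Then there's the empty vector on day 0. It matches the injection and particle load, and its innate inflammation should have faded within four weeks. But it's only empty of the transgene. It still delivers 10^10 particles of adenoviral capsid, which doesn't need to replicate to immunize. By day 28, I'd expect neutralizing antibodies and T cells against Ad5. Ovalbumin has to be made by transduced cells, so that immunity would probably cut the antigen produced from this group's only real dose. Results differ between labs, though: antibody responses usually fall after prior Ad5, but occasionally rise.

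Could that cancel out, since the two-dose mice also develop Ad5 immunity? It would be a fair match if we wanted the effect of ovalbumin priming with vector exposure held equal. But the cost model compares routine schedules. Vector immunity is a real cost of giving two doses, whereas a routine single-dose mouse has never seen Ad5. We'd be handicapping the denominator and probably inflating the gain. Intramuscular delivery at this dose might partly overcome neutralization, but nothing here tells us how far, and the naive mice only set background.

So the filler injection should be formulation buffer. Which day should it go on? If the single dose stays on day 28, we compare a two-week primary response, possibly still rising, with a six-week schedule, and credit the extra time to the booster. The purchasing decision is whether an already immunized mouse needs another injection.

I'd change the single-dose group before starting, then. Give it Ad5-ovalbumin on day 0 and buffer on day 28, keep the two-dose group as planned, and use that day 42 ratio in the cost model.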